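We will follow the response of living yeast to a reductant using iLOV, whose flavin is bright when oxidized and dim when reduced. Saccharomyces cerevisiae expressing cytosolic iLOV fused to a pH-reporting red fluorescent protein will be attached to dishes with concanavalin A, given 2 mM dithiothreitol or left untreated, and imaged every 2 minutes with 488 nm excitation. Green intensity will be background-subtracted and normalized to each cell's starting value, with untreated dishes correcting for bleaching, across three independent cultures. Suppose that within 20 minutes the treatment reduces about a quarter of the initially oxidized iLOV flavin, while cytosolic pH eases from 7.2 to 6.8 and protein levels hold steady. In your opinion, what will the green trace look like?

Picture an iLOV molecule in one of your cells. Dithiothreitol arrives within minutes, the chance of its flavin being reduced rises, and the surrounding cytosol slowly acidifies. Could that acidity dim it independently? Its flavin has no ionisation near this range, unlike the GFP chromophore, and the protein remains folded. A 0.4-unit fall should change its brightness by a few percent at most, far short of the redox effect.

It may also pass some excitation energy to its red partner, whose absorption can vary with pH. However, a partial change in an already modest transfer efficiency should likewise shift the green signal by only a few percent. Between frames, oxygen can reoxidise the flavin, but your quarter reduced is already the net outcome, and the molecule is imaged in place with no wash or transfer in which to recover.

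I'd expect the treated trace to fall from 1.0 to roughly 0.75 to 0.8 by 20 minutes after bleaching correction, while the corrected untreated trace stays near 1.0. Residual emission from reduced flavin and any unsubtracted cellular autofluorescence would put it toward the shallower end. You can reasonably read that decline as flavin reduction.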